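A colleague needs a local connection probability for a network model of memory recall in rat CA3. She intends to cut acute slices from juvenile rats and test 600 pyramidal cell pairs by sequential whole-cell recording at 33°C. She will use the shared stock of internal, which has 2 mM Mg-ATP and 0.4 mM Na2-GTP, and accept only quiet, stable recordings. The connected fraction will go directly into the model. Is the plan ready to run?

The plan needs a different internal, made without either Mg-ATP or Na2-GTP. No ions need replacing. In this preparation the shared stock misses most pyramidal-to-pyramidal connections, giving under 1% of pairs where nucleotide-free solution gives about 4%. Her model would inherit a severalfold shortage of recurrent connections. Her acceptance criteria offer no protection, since a recording can be excellent while the connection is already silent.

Why would the nucleotides do this? Pipettes expel some solution as they approach cells under positive pressure, and it is possible that the spilled nucleotides suppress transmission. They could instead act inside the recorded cells. Her choice does not depend on settling this, because omitting both improves detection whichever explanation holds.

The rest of the recording plan can stay, provided she monitors responses for the gradual rundown that nucleotide-free solutions can cause. Even the improved count appears to be incomplete. She should make the new internal, collect her pairs, and enter the measured fraction as the lower limit of the model's connection probability.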